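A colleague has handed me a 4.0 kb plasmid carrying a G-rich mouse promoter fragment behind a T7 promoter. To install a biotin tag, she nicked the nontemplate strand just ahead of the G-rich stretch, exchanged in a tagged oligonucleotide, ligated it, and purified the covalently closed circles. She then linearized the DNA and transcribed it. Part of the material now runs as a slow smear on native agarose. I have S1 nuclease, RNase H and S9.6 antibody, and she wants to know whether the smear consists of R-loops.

Ordinarily I would show that the material is sensitive to S1 and that RNase H pretreatment takes that sensitivity away. This assumes that the DNA strands pair again once the RNA is gone, so I should consider whether they can.

They may not when an R-loop begins at a nontemplate nick. The displaced strand then has a free end and can peel off and fold, apparently into hairpins. Removing the RNA leaves bare template, and S1 cutting can rise, producing a fragment that ends at the nick and a downstream smear.

Her DNA was nicked in just such a position, but she ligated it and selected closed circles before transcription. Both strands are therefore continuous through the insert. Any displaced strand stays anchored on both sides and should reanneal. The usual control is right, and I will proceed as follows.

1. I will prepare transcribed and untranscribed samples from the same linear stock and clean them up identically.
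2. I will titrate S1 on untranscribed DNA and choose a dose that leaves the duplex essentially whole.
3. I will split each sample, incubating half with RNase H and half with buffer.
4. I will divide each half again for S1 or mock digestion, giving neither enzyme, each alone, and both.
5. I will stop the reactions, remove protein, and compare equal DNA loads on a native gel.
6. I will add S9.6 to separate aliquots taken before S1 treatment to check for hybrids and their removal.

If these are R-loops, the slow material should require transcription, respond to S1, and supershift with the antibody. RNase H should abolish the supershift and return the DNA to its normal mobility, with S1 sensitivity falling to about the untranscribed level. I can read that pattern in the ordinary way.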